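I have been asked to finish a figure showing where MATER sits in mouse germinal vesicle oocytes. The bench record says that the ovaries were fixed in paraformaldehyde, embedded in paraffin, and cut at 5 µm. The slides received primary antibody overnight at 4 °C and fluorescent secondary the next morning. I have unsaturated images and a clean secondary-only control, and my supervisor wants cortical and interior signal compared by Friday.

Does the overnight primary matter here? It would worry me in whole oocytes fixed in paraformaldehyde. Lattice proteins such as MATER can form a false cortical ring when those cells spend a night in antibody, or even in buffer before staining. That calls for fresh cells and a prompt one-hour primary at room temperature. Labs have had mixed results on this, so anyone using whole mounts should check immediate against delayed staining.

These oocytes, however, were embedded and sectioned. Their cytoplasm lay directly exposed to antibody on the slide, and this is the very preparation I would use to verify a suspicious whole mount. Overnight incubation is ordinary practice for it, and I have no reason to restain.

I will go ahead with the existing images. I will choose sections passing near each oocyte's center, subtract background, and draw intensity profiles. Then I will divide the cortical mean by the interior mean, leaving out the nucleus, and plot one value per oocyte. I can report the distribution as measured.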